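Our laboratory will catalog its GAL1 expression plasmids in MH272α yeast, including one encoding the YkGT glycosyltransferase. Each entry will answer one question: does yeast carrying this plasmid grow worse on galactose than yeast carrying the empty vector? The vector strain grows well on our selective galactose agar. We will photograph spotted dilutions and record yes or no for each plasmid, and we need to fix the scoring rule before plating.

A hasty entry would call a faint row inhibited without reference to the vector on the same plate, and so could confuse slow growth on galactose with an effect of the plasmid. Every call will therefore be made against that vector row, at the same dilution and on the same day.

**Choice of comparison.** Scoring galactose alone does mislead when the aim is to learn whether an enzyme such as YkGT needs catalysis. Wild type and catalytic mutant both fail on that sugar, and their difference shows on glucose. Our catalog makes no statement about mechanism. It asks only about growth on galactose relative to a vector that grows there, and the usual comparison answers this directly.

**Procedure.**

1. We will prepare fresh transformants of each plasmid and the empty vector, and keep them in selective glucose medium.
2. We will adjust all suspensions to an A600 of 1.0 and make fivefold serial dilutions, so that corresponding spots receive matching numbers of cells.
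3. We will spot 4 µL of each dilution on selective galactose agar, including a vector row on every plate.
4. Plates will be incubated at 30 °C for three days, extended to five if the colonies are too small to score.
5. We will photograph each plate and note the last dilution showing growth in each row, along with any clear difference in colony size.

**Scoring.** A plasmid will be marked yes if its row stops growing earlier in the series than the vector row, or forms clearly smaller colonies. It will be marked no if the rows are alike. Each entry will give the strain, medium and incubation time.

If the YkGT row is blank or weak beside the growing vector, we will enter "Yes, inhibits growth on galactose relative to empty vector" and move to the next plasmid.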